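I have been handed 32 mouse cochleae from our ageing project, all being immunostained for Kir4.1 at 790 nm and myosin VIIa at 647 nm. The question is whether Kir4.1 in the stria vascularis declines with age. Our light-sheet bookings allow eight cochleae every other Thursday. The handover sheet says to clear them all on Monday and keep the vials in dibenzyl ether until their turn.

That leaves my last samples in dibenzyl ether (DBE) for six weeks. The dyes may last, but after a week or two the stria develops its own growing fluorescence at 647 and especially 790 nm. It could outshine Kir4.1 and conceal a decline. Shuffling the ages across sessions would only spread the error, and neighbouring tissue cannot supply a background value for something so local.

So I will clear just eight at a time, starting each Monday before a booking. They get an hour each in 20, 40, 60, 80 and 100% ethanol, fresh 100% overnight, three hours in 2:1 dichloromethane:ethanol, two 15-minute dichloromethane washes and about a day in DBE. Imaging must follow within a week. Nothing goes on the rocker, which can rupture the organ of Corti.

The others can wait uncleared in PBS with azide, dark at 4 °C. That hold is untested and the one-week limit is approximate, so I will include no-primary controls and plot their strial intensity against storage time in each channel.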